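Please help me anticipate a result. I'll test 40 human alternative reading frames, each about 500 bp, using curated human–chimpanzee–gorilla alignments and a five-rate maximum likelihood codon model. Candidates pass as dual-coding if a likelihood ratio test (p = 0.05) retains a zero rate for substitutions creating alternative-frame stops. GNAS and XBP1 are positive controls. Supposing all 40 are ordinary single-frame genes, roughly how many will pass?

An ordinary gene is indifferent to stops in its alternative frame, but it reveals that indifference only when such a substitution actually occurs. Because passing means retaining the zero rate, a gene that has not yet had the opportunity looks just like one protected by selection.

Very little has happened to a 500 bp sequence since humans, chimpanzees and gorillas separated. Neutral divergence summed over the tree is roughly 2%, and selection on the annotated protein removes many changes, leaving perhaps three to five substitutions. Only a few percent of those, roughly 3% to 5%, would create an alternative-frame stop. Each gene therefore expects about 0.1 to 0.2 informative events, and some 80% to 90% will have experienced none. For these, the fitted stop rate is zero and the test has nothing to reject.

Reliable rejection would need around three expected events per gene, requiring roughly twenty times as much evolutionary change. The 0.05 threshold limits wrongful rejection of truly constrained frames and sets no limit on false passes. GNAS and XBP1 would pass too, but that would not show that the test discriminates.

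Roughly 35 of the 40 should pass despite being single-frame genes, and essentially all 40 if the frames were chosen for being open in all three species. A useful test needs much deeper mammalian alignments, ordinary genes as negative controls, and a pass criterion requiring significantly fewer stop-creating substitutions than a single-frame model predicts.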